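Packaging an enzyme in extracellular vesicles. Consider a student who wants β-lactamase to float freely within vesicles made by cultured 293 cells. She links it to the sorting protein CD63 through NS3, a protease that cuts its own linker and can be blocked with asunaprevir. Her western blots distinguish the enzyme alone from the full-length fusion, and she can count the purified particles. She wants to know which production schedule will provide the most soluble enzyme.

The better schedule omits the blocker altogether. Self-cleavage is apparently slow enough that some fusion is packaged intact and then separates. Holding the protease off until purification sounds tidier, but the enzyme then remains overwhelmingly membrane-bound, and incubation at 22 or 37°C for as long as 72 hours does not rescue it. Why cleavage stalls is unknown. She should therefore culture drug-free for 48 hours, purify at 4°C and regard release as finished. Because this rests on blots of one other cargo, she should compare free enzyme per particle against a small inhibited culture.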